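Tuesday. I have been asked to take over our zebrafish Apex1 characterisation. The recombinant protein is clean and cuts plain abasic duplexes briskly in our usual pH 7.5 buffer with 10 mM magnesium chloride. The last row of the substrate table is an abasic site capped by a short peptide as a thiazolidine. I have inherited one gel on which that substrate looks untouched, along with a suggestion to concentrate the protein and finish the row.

Would concentrating it settle anything? Human APE1 hardly touches this kind of adduct in our buffer even at micromolar levels, yet about 20 nM saturates incision under nucleotide incision conditions. So I first need reactions at pH 6.8 with 0.1 mM MgCl2, alongside the usual ones. Magnesium is the bigger lever, which means I must also count any EDTA arriving with the protein or DNA.

I cannot assume that the fish enzyme shares the human preference or plateau. I will titrate 0.1 to 600 nM in both buffers at 30°C, using freshly annealed duplex and sampling through 40 minutes. Once extra protein stops helping, I will extend the time.

What would convince me? The adduct band must shrink faster than it does without enzyme or with 10 mM EDTA replacing magnesium. Then, with a 3′ label, I want a fragment running behind the ordinary abasic product, showing that the peptide stayed attached during cutting.

I will write "resistant" only if long, enzyme-rich incubations fail in both buffers while plain abasic DNA is cleaved. Either way, my row will name the buffer.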